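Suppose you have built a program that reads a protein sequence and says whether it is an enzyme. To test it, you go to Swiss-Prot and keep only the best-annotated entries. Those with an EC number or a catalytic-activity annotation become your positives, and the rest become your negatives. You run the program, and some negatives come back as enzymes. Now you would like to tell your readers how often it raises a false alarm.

Before you divide, ask who established that those proteins aren't enzymes. Your filter never did. A long, careful entry may mention catalysis only in its name or its Gene Ontology terms. Among microbial negatives like these, allow for something like 5 to 15 percent showing signs of catalysis, and little more than half having a supported noncatalytic role. The evidence for those sizes is thin and involves no assays, so count for yourself.

Here is how. Put the predictions away and pull the current record for every negative. Look first for inhibitors, pseudoenzymes and noncatalytic subunits, whose names can fool you. Then make four piles. Explicit catalytic annotations go in the first, and suggestive names or families go in the second. The third takes proteins with a known noncatalytic job and no hint of catalysis. Whatever is unclear goes in the fourth.

Now bring back the predictions and work out each pile's average probability and share flagged. If alarms concentrate in the first two, your answer key is probably partly wrong. Alarms in the third are probably your program's fault. Publish the overall rate, the third pile's rate, and the rate for the third and fourth together, because the third alone may be too easy.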